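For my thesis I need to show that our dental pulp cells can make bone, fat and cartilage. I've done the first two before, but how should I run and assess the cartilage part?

I would use pellet culture, assessed by safranin O and collagen II staining of sections. Dental pulp cells are often weakly chondrogenic, so use passage 2 to 4 and include proven marrow MSCs or chondrocytes as a positive control.

Spin 250,000 cells at 300 g for five minutes in 15 mL polypropylene tubes with 0.5 mL medium. Use serum-free, high-glucose DMEM with 1% ITS+, 1 mM pyruvate, 40 µg/mL proline, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate and 10 ng/mL TGF-β3, adding the last two fresh at each feed. Loosen the caps, leave undisturbed for 48 hours, then gently flick the pellets free. Feed three times weekly for 28 days. Include controls without TGF-β3, and aim for three donors with three pellets per condition per assay. V-bottom polypropylene plates are easier for large numbers.

Photograph the pellets, fix overnight in formalin and cut 5 µm paraffin sections. They are easily lost, so set them in agarose before processing. Stain central sections with safranin O and fast green, and immunostain for collagen II after pepsin or hyaluronidase retrieval, including native cartilage and a no-primary control. Success means rounded cells in red, collagen II-positive matrix. Add collagens I and X to assess fibrous and hypertrophic character. Alcian blue alone is weak evidence because it also stains non-cartilage matrix and, in monolayers, can colour cells that deposit little matrix. If you use it, count only blue outside the cells.

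For numbers, digest separate pellets in papain overnight at 60°C and measure sulphated glycosaminoglycan by DMMB assay, normalised to DNA. qPCR for SOX9, ACAN and COL2A1 is useful support, although large fold changes from a near-zero baseline can mislead.

If the positive control fails, replace the TGF-β3 and check the medium. If only the pulp cells are weak, try adding 100 ng/mL BMP-2 or BMP-6 and extending to five or six weeks. Should you still get mostly collagen I, report limited or fibrocartilage-like differentiation, which is a defensible thesis result for these cells.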